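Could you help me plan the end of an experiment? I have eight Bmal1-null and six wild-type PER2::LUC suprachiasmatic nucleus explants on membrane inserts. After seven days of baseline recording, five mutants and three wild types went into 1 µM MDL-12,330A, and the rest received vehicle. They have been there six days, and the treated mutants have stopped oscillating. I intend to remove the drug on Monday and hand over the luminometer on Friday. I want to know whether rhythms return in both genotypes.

Keep the luminometer for about two weeks and schedule two washouts. After days in this inhibitor, wild-type slices resume cycling immediately, but mutants usually stay arrhythmic until a second medium change. Stopping on Friday could make a recoverable network look permanently silenced.

1. Measure each slice's baseline peak-to-peak intervals now.
2. On Monday, lift each insert into a new dish holding 1.2 mL of warm, drug-free medium with 0.1 mM luciferin. Seal it and record at 36 °C.
3. Continue for three to seven days, covering several of that slice's longest baseline cycles. Expect most mutants to show no rhythm yet.
4. Transfer the inserts into fresh medium again, and record for at least another week. This is the step that matters most. Extra rinses on Monday are an untested substitute.
5. Give wild-type and vehicle slices identical changes. If you can spare treated mutants, move them into fresh drug each time to see whether handling alone restarts them.
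6. Subtract drift and look for repeated peaks, comparing their spacing with each slice's baseline. A lone peak after a transfer does not count. Mutant intervals average roughly 18 hours and vary by five or six hours, so do not require a steady 24-hour period.
7. Report the fraction recovering after each washout. Leave viability challenges, and any claim of lasting suppression, until the end.

Nobody knows why the extra change is needed. Leftover drug may be enough to suppress a network that has no cellular clocks, or the network may need another stimulus from fresh medium. The evidence is limited and qualitative, and the best spacing is not established, so treat these durations as suggestions. Scoring the two recording periods separately will show how your own slices behave.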